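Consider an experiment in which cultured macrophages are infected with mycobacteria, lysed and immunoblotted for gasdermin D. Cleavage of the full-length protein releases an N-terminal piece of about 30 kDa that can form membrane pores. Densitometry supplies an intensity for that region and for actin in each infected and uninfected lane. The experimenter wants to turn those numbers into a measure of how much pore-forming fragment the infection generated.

An antibody reports any fragment carrying its epitope, and a gel sorts fragments approximately by size. Two similar pieces of one protein can thus share epitopes and nearly share a position. This can happen in mycobacteria-infected THP-1 cells, where two antibodies recognize both bands of a doublet but only the upper matches the pore-forming fragment.

Let P be the wanted intensity and Q its neighbor's. Measuring the whole region gives P + Q, which overstates P by the factor 1 + Q/P. Equal bands double the answer, and when P is zero the apparent activation is entirely false. A second antibody again reports both contributions.

Recovering P consequently requires separation and independent identification. For separation, run a 12% Bis-Tris gel until 1–2 kDa differences are visible, and avoid overexposure. For identification, include on that gel the same cell type making the canonical fragment. For differentiated THP-1 cells, apply 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. P is whichever band travels with this reference, a necessary check because the doublet's generality is unknown.

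Correcting for loading gives fold change = (P/actin, infected) / (P/actin, time-matched uninfected). A denominator at background makes this unstable, so report P/actin in that case. Either quantity measures cleavage without establishing pyroptosis.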